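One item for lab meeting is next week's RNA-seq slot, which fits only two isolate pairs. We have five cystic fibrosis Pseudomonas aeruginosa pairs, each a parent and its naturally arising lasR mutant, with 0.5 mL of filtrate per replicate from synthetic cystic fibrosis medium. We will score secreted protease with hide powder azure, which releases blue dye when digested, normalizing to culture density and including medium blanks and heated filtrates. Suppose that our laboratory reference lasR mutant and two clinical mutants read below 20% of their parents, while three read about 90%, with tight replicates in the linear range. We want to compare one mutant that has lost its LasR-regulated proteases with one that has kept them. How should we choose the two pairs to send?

The tempting choice is the lowest mutant and the highest, so consider what could make either reading misleading. Saturation could flatten a real difference into 90%, but you are in the linear range. Density normalization accounts for gross growth differences, the blanks and heated filtrates cover nonenzymatic dye release, and the reference mutant shows that loss is detectable in this medium.

A ratio can also hide a weak parent, since 9 units against 10 looks the same as 90 against 100. Your tight replicates argue against mere noise, and the absolute readings will already show which parents are strong producers.

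That leaves the question of which enzyme releases the dye. From general knowledge of Pseudomonas, hide powder is digested by LasB elastase, alkaline protease and other secreted enzymes, whose dependence on LasR varies. A reading below 20% means that most of this summed activity has gone, but 90% need not mean that the same enzymes remain. A parent with 70 units from LasB and 30 from the rest could yield a mutant with 5 and 85. That requires roughly tripling the others, which is plausible in an adapted clinical isolate. True retention is also plausible, because RhlR can sustain elastase expression without LasR. I think it likely in at least one of your three, but hide powder cannot say which, and a wrong pick would spend half your slot on a different phenomenon.

EDTA would not settle this, because LasB and alkaline protease are both metalloenzymes. Elastin is much more selective for LasB, the main LasR-regulated protease, and an elastin-Congo red assay needs only about 100 µL of your 500 µL and an overnight incubation.

So run elastin-Congo red on the filtrates from all five pairs this week, with the reference mutant as the low benchmark. Among pairs with clearly elastolytic parents, send one whose mutant is low on both substrates and one whose mutant stays near its parent on both. If none of the three keeps elastase, send the strongest, but present it as retaining total proteolysis only.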